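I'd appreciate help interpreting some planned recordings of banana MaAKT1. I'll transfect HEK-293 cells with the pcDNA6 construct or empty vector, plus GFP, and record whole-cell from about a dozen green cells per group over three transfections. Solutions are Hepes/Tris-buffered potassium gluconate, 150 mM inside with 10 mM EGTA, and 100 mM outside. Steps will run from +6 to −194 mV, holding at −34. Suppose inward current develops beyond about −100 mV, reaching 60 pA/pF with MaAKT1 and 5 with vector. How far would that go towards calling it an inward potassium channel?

Recording in HEK-293 cells was developed largely for animal channels, and it assumes that the protein reaches the surface, works without its native partners and operates at voltages the host tolerates. Plant AKT1 channels can fail on the second count, since some need a CBL–CIPK kinase complex. That would matter if the recordings were silent, but it cannot explain away a twelvefold increase in current.

The voltage range is a more relevant concern. Plant membranes can approach −200 mV, whereas mammalian cells may develop leaks or endogenous currents there. Vector cells experience the same steps, however, and give only 5 pA/pF. For a cell of roughly 15 pF, the excess is about 0.8 nA, so an artefact would have to be large and consistently confined to MaAKT1 cells. That is unlikely, particularly if the current activates smoothly, begins well before the extreme steps and disappears on return to the holding potential.

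The remaining question is which ion carries it. Inward current could mean anion efflux, but gluconate permeates most channels poorly, and potassium is the only abundant small cation outside. The potassium equilibrium potential is about −10 mV, so a simple potassium leak would conduct roughly linearly on either side of that value. Current appearing only beyond −100 mV instead indicates opening on hyperpolarisation, as expected for this family. Junction potential and series resistance could shift the apparent threshold by roughly 10 mV without changing that reading.

The result would be good evidence that MaAKT1 forms a hyperpolarisation-activated, inwardly rectifying channel that conducts potassium. It would not measure selectivity over other cations, because none is offered in quantity. To call it potassium-selective, replace external potassium with sodium and measure tail-current reversal, which should move from about −10 to about −69 mV when external potassium falls from 100 to 10 mM. Block by caesium or barium would add support.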